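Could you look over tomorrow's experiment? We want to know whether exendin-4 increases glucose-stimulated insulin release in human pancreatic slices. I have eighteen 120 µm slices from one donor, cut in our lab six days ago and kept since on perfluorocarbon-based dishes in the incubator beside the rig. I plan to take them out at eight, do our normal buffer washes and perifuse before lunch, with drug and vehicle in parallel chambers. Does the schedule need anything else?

Your schedule is fine. Slices need an extra day in well-oxygenated culture when they have just been cut, and probably when they have just been shipped, because their glucose response is temporarily depressed and washing does not appear to restore it. Yours were cut on site six days ago and have been on gas-permeable dishes ever since. They are well past that period, so go ahead tomorrow.

Shake them for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C. Load six chambers with three slices each, distributing neighboring slices between drug and vehicle. Flush at 100 µL/min for 90 minutes, then collect every minute through 3 mM glucose, 16.7 mM glucose with drug or vehicle, low glucose and 30 mM KCl.

Divide each fraction's insulin by its chamber's basal mean, and compare the areas under the high-glucose portion of the curves. Confirm that baselines are stable and the vehicle chambers respond, and inspect absolute output as well. Repeat with other donors before generalizing.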